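# Very brief visits in self-initiated discrimination tasks

When animals start their own trials and withholding counts as a response, the measured threshold can depend on how very brief visits are scored. In the Audiobox home cage, mice hear one tone per drinking-chamber visit and learn to withhold nose-pokes to a punished tone. Even before punishment begins, roughly a third of safe visits have no poke, and most of these are very brief. Counting every visit scores these as false alarms, giving a lower d′ and a higher frequency threshold than excluding brief visits does.

## Why it happens

Many brief visits are probably not attempts to drink. Any visit that would be pokeless with either tone compresses d′, because it pushes both hit and false-alarm rates toward one. However, brief visits make up a larger share of punished-tone visits than of safe ones, so some are probably real avoidance.

## What to do

1. Plot visit durations, preferably from before conditioning, and look for a sharp peak of brief, pokeless visits.
2. Set the cutoff from that peak before calculating d′. Its position can differ between set-ups and cohorts: start with 1 s for a peak at 1 s, or 3 s for a peak at 3 s.
3. Exclude all visits at or below the cutoff, regardless of tone or response, and check neighbouring cutoffs. Expect false alarms to fall much more than hits, although longer pokeless visits remain.
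4. Compare each animal's share of brief pokeless visits before conditioning with its share for each tone at each difficulty. A steady share supports filtering. An excess with the punished tone suggests that you are removing real hits. A rise with the safe tone suggests that you are removing real false alarms, which can inflate d′ and hide avoidance that has spread to the safe tone.

## Where it applies

The pattern holds in young, group-housed, non-deprived female C57BL/6JOlaHsd mice trained with pure tones and air puffs. Check first in other animals, devices or tasks, under water restriction, and when comparing groups that differ in activity or anxiety.

Counting every visit is still enough to show that mice have learned an easy discrimination, such as one octave. It is also right when brief visits are essentially absent.

## The decision

If durations show a distinct brief peak, report d′ and thresholds both with and without exclusion, and give the excluded share for each tone. Don't assume that the filtered threshold is the more accurate one.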